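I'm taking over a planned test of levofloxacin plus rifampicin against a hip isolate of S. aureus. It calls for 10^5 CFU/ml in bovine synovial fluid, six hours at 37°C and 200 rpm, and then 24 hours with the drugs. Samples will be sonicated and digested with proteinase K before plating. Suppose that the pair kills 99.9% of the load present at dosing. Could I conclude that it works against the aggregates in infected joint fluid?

That claim covers a whole class of objects, while the experiment catches a changing population at a single moment. Where structures enlarge over time, picking the moment also picks their size, and the result is silent about those that would have formed later.

At six hours I'd expect aggregates of 5–30 µm. These are realistic and already highly tolerant, so killing them would mean something. But joint fluid can also hold visible clumps, which this culture may not produce until about nine hours. They might respond the same way or differently. If they are harder to kill, my sentence would oversell the combination.

I can't even assume the smaller size from the clock, because other labs' results are inconsistent and some setups clump much sooner. So I'll pilot this isolate and fluid lot in the final vessel, inspecting whole wells and measuring SYTO 9-stained aggregates by confocal microscopy before, at and after six hours. I'll time one dose for when most cells lie in 5–30 µm aggregates with no clumps in sight, and dose separate wells once clumps are visible. Each size needs its own starting count, with dispersal confirmed by Gram stain. With only the first result, I'll write that the pair kills microscopic aggregates of this isolate in vitro. I'll extend that to its floating aggregates more broadly only if the clumps also show a 99.9% kill.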